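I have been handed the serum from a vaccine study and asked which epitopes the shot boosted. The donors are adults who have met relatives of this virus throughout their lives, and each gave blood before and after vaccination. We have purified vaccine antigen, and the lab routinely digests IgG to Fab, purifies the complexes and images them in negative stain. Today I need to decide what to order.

I should order antigens from older strains these donors probably met, and map both bleeds against each of those as well as the vaccine antigen.

My reasoning is that a memory B cell grips with many receptors at once, so even a poor match can recall it. A lone Fab has no such help. It may fall off the vaccine antigen during size exclusion yet stay on something resembling the strain that primed it. Adding more Fab won't slow that release.

Strains look alike in stain, so every pairing gets its own tube, with about 500 µg of digest and 10 µg of antigen for 16–20 hours at room temperature. I'll purify and stain promptly, with equal delays. Then I'll compare bleeds within each antigen and combine all sites that appeared or grew. I can't drop the baseline on the older strains, or existing immunity would pass for boosting.

The evidence for such misses is thin, so I'll check extra sites by competition on paired sera. Anything I don't see goes down as undetected.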